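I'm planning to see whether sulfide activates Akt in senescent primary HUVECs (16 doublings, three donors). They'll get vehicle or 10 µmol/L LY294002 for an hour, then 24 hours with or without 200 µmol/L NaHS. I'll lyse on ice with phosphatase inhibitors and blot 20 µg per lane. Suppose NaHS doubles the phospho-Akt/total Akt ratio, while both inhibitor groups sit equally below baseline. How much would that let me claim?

A doubled phospho-Akt/total Akt ratio indicates increased phosphorylation at the probed site, provided total Akt has not simply fallen, which the same blots will show. Both inhibitor groups should sit below baseline, because LY294002 also removes basal PI3K signalling.

One concern is that their equality reflects a detection floor. This would matter only if the bands were too faint to reveal a doubling, and even then the inhibitor would clearly have prevented the normal rise. Another is that LY294002 also inhibits targets such as mTOR and CK2. At 10 µmol/L, however, PI3K inhibition is the likeliest explanation for lost Akt phosphorylation. Finally, sulfide from NaHS largely escapes or oxidises within minutes to hours, so the measurement describes a lasting consequence of treatment, without implying 24 hours of steady exposure.

The result would support the claim that NaHS increases Akt phosphorylation at 24 hours in these senescent HUVECs, consistent with activation, and that the increase requires LY294002-sensitive, most likely PI3K, activity. It would not show that sulfide stimulates PI3K directly, since reduced phosphatase activity could give the same pattern, or that Akt mediates any effect on senescence.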